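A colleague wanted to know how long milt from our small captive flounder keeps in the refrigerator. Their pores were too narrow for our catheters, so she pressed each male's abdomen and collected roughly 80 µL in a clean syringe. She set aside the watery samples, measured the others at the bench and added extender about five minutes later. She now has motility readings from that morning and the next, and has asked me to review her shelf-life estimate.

Her estimate may reflect handling as much as shelf life. Milt stripped this way readily picks up urine, which appears to activate sperm early by changing osmolality and pH. Damage would have accumulated during those five minutes, even in creamy samples, and the watery ones may have held usable sperm.

She should repeat the collection with extender already in the syringe. For an expected 80 µL, she should hold 320 µL right at the tip, draw every drop straight into it, urine included, and mix gently. Subtracting the preload from the final volume gives the yield. She can then top up to four parts extender per part milt, hold the tube over ice and store it at 4°C. At each reading she should report both the proportion of samples still motile and the motility among those.

The support for this comes from motility in Senegalese sole, so she needs to check it in flounder. She should collect both ways from each male, alternate the order, and compare motility immediately and after storage.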